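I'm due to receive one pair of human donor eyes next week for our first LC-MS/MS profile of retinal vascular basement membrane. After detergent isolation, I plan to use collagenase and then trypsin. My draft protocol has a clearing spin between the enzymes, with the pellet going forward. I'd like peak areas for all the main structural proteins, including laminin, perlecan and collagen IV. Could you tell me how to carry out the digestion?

Delete that spin and carry everything forward, because the supernatant holds released collagen IV. With the whole digest analyzed, it remains a leading component of these membranes despite the collagenase, at roughly an eighth to a fifth of matrix signal.

Suspend the washed membranes in 150 µL PBS with an added 50 µL of 1,000 U/mL purified bacterial collagenase, and give them 24 hours at 37°C. Follow with 10 mM DTT for 1 hour at 37°C, then 50 mM iodoacetamide for 15 minutes at room temperature. Digest overnight at 37°C with 1 µL sequencing-grade trypsin. Only then spin and use the microscope to verify that nothing insoluble is left.

Desalt it all, make three 2 µg injections, and run a tryptic search. Report each protein as a fraction of matrix peak area, remembering that this may understate collagen content. Expect about twice as much α1 signal as α2, though that doesn't prove good recovery. Treat this pair as your pilot, and record its share and ratio as your starting baseline.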